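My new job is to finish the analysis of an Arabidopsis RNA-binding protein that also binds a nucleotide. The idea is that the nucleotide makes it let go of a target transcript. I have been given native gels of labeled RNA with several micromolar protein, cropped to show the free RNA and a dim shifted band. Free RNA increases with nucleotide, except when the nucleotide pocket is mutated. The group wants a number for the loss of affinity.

These images arise from RNA that stays soluble and enters the gel. RNA caught in protein aggregates sits in the well or never gets loaded. If the nucleotide prevents aggregation, my free band grows even with affinity unchanged. That would require an intact pocket too, so the mutant cannot decide this.

Above all, I need the full scans. I will divide free, shifted, well and smear signals by the RNA-only lane's total, then subtract their sum from one to get the missing share. A shrinking shifted band that covers the gain would favor release. A constant band with shrinking well or missing signal would favor solubilization.

At the bench, I will see whether unrelated RNA also disappears, and whether either protein pellets, with and without RNA and nucleotide. Once I have conditions where spinning removes little, I will titrate cleared samples by thermophoresis with buffer, saturating nucleotide or a nonbinding analogue. My number is Kd with nucleotide divided by Kd without, and the change must clearly exceed replicate error and the analogue's effect.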